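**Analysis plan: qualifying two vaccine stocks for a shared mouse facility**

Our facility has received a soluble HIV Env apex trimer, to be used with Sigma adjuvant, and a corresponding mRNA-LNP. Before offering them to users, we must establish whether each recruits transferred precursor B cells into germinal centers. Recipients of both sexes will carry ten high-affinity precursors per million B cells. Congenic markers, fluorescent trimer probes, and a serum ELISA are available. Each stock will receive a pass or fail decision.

The conventional design would inject both stocks into muscle, and it could fail a good protein. At this precursor frequency, apex trimer in Sigma adjuvant may give almost no response intramuscularly, yet prime at the same dose intraperitoneally. The protein decision will therefore rest on intraperitoneal dosing and splenic germinal centers.

1. We will verify splenic precursor frequency in spare recipients and immunize 24 hours after transfer.
2. For each protein dose, we will dilute 10 μg of trimer in 100 μL of PBS, add 100 μL of adjuvant, and mix for no less than 25 minutes.
3. The full 200 μL will go intraperitoneally into the lower right abdomen, through a 26–27G needle held at about 30°.
4. The mRNA group will receive 10 μg in a total of 100 μL in the thigh muscles, subject to approved volume limits.
5. A third group will receive 10 μg of adjuvanted protein intramuscularly in an approved volume. This route control cannot by itself fail the stock.
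6. We will take spleens from intraperitoneal groups and inguinal nodes from thigh groups. Harvests will fall on day 8 for early protein priming, day 13 for the main comparison, and day 42 for durability.
7. The outcome will be 100 times the donor germinal center B cell count divided by the total germinal center B cell count. Antigen and epitope-knockout probes will establish specificity.
8. Before issuing a failure, we will examine epitope-specific serum IgG and an intraperitoneal positive control seeded at about 100 precursors per million. Host germinal centers alone do not show that the apex arrived intact.

The report will not rank the stocks by intrinsic potency, because route, tissue, effective dose, and membrane anchoring all differ. The route effect is known only from small mouse experiments with one trimer and adjuvant, and its cause is unproven. Users who change the formulation should pilot both routes, and those who need intramuscular delivery should test it directly.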